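To test whether a gene protects a plant against a virus, growers of transgenic lines score disease severity. I've been reading that such a gene can sharply cut viral load and yellowing while leaves curl much as before. On a combined scale, curling dominates and the protection looks slight.

I take from this that any summary can be held in place by its least responsive ingredient.

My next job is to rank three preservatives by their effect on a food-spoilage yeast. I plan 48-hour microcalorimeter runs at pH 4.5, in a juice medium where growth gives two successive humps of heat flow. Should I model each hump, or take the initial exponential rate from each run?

The initial rate would compress a varied response into one score, with the same risk of understatement. An insensitive first hump would be my curling, and a sensitive second one my yellowing. I might rank an active preservative last. Thin bacterial evidence makes this worth checking in yeast.

The plant's symptoms can be scored by eye, whereas my rate contains two quantities that only fitting will separate. So I'll model each hump. An inhibitor can raise maximal rate while lowering nutrient affinity, or reserve its effect for a later phase, with hardly any initial change. I'll plot heat flow against cumulative heat, exclude the transitions and late tail, and fit both parameters for each phase. Each ranking against the control will state its phase and parameter.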